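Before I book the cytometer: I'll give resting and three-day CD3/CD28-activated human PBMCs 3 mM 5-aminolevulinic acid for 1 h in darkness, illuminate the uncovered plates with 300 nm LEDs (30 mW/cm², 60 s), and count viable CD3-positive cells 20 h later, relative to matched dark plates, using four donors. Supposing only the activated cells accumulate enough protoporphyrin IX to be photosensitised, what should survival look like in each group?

Let's work out the dose first. With 30 mW/cm² for 60 seconds, we deliver 1.8 J/cm². Porphyrin phototherapy normally uses violet or red light, near 405 or 635 nm, and relies on cells without the sensitiser being almost indifferent to that light. Does that hold for lymphocytes at 300 nm?

We are now in the UVB, where DNA absorbs directly and forms pyrimidine dimers without any porphyrin. Lymphocytes, including resting ones, are especially prone to apoptosis after this damage, and roughly tens of mJ/cm² can kill a large fraction. We are giving something like fifty to a hundred times that, with no overlying skin and no plate lid. Medium will absorb some, but a few millimetres would have to block around 99% to rescue the experiment, which is unlikely. Twenty hours is enough for much of the death to show. Meanwhile, 300 nm lies well away from the strong protoporphyrin band near 405 nm.

Could heating contribute? Even if all 1.8 J/cm² were absorbed in 3 mm of medium, we would get only about 1.4°C of warming, so we can dismiss that. The dark plates don't solve the UV problem, though, because they cannot distinguish direct damage from photosensitisation.

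So we should expect survival to collapse in both resting and activated T cells, probably to a small fraction of the dark controls, and much the same would happen without aminolevulinic acid. Any remaining difference could reflect UV sensitivity or the timing of death. Before booking, we should check whether 300 nm is really the intended wavelength and switch to about 405 or 630 to 635 nm. We should then titrate the dose with illuminated, drug-free controls for both groups. At a dose those controls tolerate, we would expect activated cells to die while resting cells are largely spared.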